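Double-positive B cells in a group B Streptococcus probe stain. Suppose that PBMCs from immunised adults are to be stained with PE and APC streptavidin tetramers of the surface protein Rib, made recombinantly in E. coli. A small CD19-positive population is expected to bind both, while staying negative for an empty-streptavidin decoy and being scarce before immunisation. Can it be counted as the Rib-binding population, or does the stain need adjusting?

Count it in the normal way. Extra precautions apply when human PBMCs are stained with this organism's sialylated capsular polysaccharides, which label B cells with several serotypes, partly through Siglec-9. This probe is a recombinant protein with no sialic acid or capsular material, so an anti-Siglec-9 block has no purpose here. Gate live, single, lineage-negative B cells, remove decoy binders, and select events positive for both PE and APC. Report their frequency among B cells alongside the donor's pre-immunisation value.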